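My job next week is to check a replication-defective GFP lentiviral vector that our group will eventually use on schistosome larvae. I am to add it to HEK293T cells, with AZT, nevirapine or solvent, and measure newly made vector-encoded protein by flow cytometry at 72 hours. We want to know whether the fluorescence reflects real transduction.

The mention of schistosomes makes me pause over the drugs. In intact Schistosoma mansoni larvae, they fail to lower provirus PCR signal detectably, even though drug-free larvae carry integrations. That experiment calls for heated vector and junction sequencing.

But my targets are human cells, and I am measuring protein made after transduction. AZT and nevirapine are established blockers of new infection there, so they answer exactly the question I have been given.

I'll pretreat wells with each drug at 10 μM, give the comparison wells matching solvent, and add the same vector dose to all of them, keeping the drugs present throughout. Cells without vector will set the fluorescence gate. I'll include a viability stain so that toxicity cannot pass for inhibition, then compare the percentage of live cells that are green.

Expression that depends on reverse transcription should fall sharply with either drug, whereas protein carried in with the inoculum should not. I'll run the assay as assigned and count drug-sensitive fluorescence as transduction.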